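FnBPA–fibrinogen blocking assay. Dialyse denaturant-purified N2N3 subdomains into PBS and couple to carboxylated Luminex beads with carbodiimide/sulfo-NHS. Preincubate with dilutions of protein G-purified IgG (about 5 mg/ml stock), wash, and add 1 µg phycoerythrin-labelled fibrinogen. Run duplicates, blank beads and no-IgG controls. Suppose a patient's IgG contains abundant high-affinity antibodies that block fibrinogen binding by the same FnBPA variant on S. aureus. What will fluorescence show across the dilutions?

Fluorescence will be low at the highest IgG concentrations and will climb towards the no-IgG value as the IgG is diluted, giving a roughly sigmoid curve against log dilution. The first few dilutions may sit together on a low plateau, and blank beads should stay near background throughout.

N2N3 is the fibrinogen-binding part of FnBPA. Antibodies that cover its binding trench, or prevent it from closing around the ligand, occupy the bead-bound protein during preincubation. High-affinity IgG largely stays attached through the wash, so fewer sites remain for labelled fibrinogen. Since the phycoerythrin is on the fibrinogen, more blocking means less signal.

One might wonder whether protein purified in denaturant and coupled through its amines still resembles the protein on the bacterium. These subdomains generally refold on dialysis, and random coupling leaves a range of orientations exposed. Molecules that are misfolded or obstructed contribute little fibrinogen binding, so they mainly lower the maximum signal. The molecules that do bind have a functional site, which the patient's antibodies against this same variant should recognise. A strong no-IgG signal over blank beads confirms that enough are active.

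Subtract the blank, average the duplicates, and calculate percent inhibition as 100 × (1 − sample signal/no-IgG signal). Report the IgG concentration giving 50% inhibition, extending the dilutions if this potent sample has not yet crossed that point.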